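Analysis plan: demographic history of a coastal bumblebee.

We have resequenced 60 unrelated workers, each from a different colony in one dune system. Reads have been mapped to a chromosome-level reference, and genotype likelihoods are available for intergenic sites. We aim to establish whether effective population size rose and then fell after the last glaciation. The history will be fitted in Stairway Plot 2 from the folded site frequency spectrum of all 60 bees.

We considered whether a search for a recent peak calls for a comparison of time interval patterns. That need arises in PSMC, where either merging or splitting the earliest intervals can produce a false peak, with different outcomes among genomes of one species. There, each genome is run with the leading term of the pattern set to `4`, `2+2` and `1+1+1+1`, and the fit with the least extreme isolated spikes is retained.

Our estimate comes from allele frequencies across the sample. It has no PSMC first interval to split and no individual curves to choose among, so we will follow the standard workflow.

1. We will estimate the spectrum after excluding poorly mapped regions and likely collapsed repeats.
2. We will supply the total callable length, including invariant sites.
3. We will use the recommended breakpoint settings and report the median history with its 95% interval.
4. We will state the assumed mutation rate and generation time.

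Any rise and fall will be judged against that uncertainty, with population structure considered as an alternative explanation.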